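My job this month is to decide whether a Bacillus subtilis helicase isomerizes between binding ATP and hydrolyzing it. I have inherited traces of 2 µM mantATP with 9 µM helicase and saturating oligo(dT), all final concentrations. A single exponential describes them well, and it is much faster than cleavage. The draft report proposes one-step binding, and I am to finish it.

Signing off now could turn an invisible step into a nonexistent one. After fast binding, the slow amplitude is the product's bound fraction times its enhancement, minus the same quantity for the initial ATP complex. If isomerization raises the enhancement by half but a third of the bound label escapes after cleavage, I see nothing.

So I will first measure mantADP and deac-aminoADP binding to helicase-DNA. Fitting kobs = kon[diphosphate] + koff, backed by an unlabeled ADP chase, gives Kd = koff/kon. My retention is about 9/(9 + Kd), with Kd in micromolar, so I am hoping for 1 µM or less. I will use the tighter product's triphosphate, provided it is hydrolyzed and binds several times faster than the subsequent step, and compare its endpoint with diphosphate alone.

Any slow phase then gets compared with quench-flow and phosphate release. Equal rates would leave the order unresolved, so I will try ATPγS with the same label and verify that it is barely cleaved. I will propose prior isomerization if the phase persists, its rate saturates with enzyme, and a single-isomer label preserves it.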